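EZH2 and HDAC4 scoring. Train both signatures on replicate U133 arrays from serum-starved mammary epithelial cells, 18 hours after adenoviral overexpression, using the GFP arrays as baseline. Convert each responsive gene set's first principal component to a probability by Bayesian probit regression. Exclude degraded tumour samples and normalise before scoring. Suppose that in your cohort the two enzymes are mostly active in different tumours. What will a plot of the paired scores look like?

Expect an inverse relationship. With EZH2 probability on the horizontal axis and HDAC4 on the vertical, most tumours should lie towards the lower right or upper left, with few high for both. Any tumours in which neither enzyme is active will sit near the lower left, making the plot more L-shaped and weakening the negative correlation.

Each score measures how closely a tumour resembles cells overexpressing that enzyme, and the probit fit orients it so that higher means more active, whatever the sign of the principal component. The shared GFP baseline could make the scores move together if both gene sets were dominated by the same response. However, the control accounts for adenoviral infection and serum starvation, and each set is selected for its own enzyme's effects, so shared noise in the baseline is unlikely to overturn the pattern. Read the probabilities as relative activity within the cohort, and summarise the plot with a rank correlation, which should be negative.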